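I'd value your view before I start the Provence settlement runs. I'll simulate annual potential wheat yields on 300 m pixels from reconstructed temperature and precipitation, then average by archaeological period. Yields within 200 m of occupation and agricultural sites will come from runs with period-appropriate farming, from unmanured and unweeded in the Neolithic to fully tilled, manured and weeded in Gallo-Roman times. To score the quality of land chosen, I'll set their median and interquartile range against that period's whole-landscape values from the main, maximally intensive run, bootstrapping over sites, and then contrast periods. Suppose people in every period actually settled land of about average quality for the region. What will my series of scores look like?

Let's write the score as site yield over landscape yield and ask what each step does to it. Climate, pixels and period averaging enter both sides alike. Tillage, manure and weeding do not, because the landscape always receives the full treatment while the sites receive only what their period allows. Our score is therefore relative land quality multiplied by the fraction of intensive yield that the period's farming achieves.

If we put everyone on average land, the first factor is one and only management remains. Is that large enough to matter? Nitrogen shortage and weeds can readily cost tens of percent. If, for illustration, Neolithic practice halves the yield, perfectly average Neolithic land scores 0.5. The quartiles shift too, and bootstrapping sites merely puts an interval around the biased value.

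We might also worry that ancient practices are poorly known. That could alter how soils rank, but it is secondary here, since even perfectly known practices would produce this mismatch.

So we should see scores well below the landscape benchmark in the Neolithic, rising with each assumed intensification and reaching about parity in Gallo-Roman times. It will look like a move from poor to better land although no such move occurred. To fix it, we take site and landscape values from the same run, preferably the period-appropriate one, and repeat with both from the intensive run as a sensitivity check. Under your supposition, those matched series should be roughly flat at one.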